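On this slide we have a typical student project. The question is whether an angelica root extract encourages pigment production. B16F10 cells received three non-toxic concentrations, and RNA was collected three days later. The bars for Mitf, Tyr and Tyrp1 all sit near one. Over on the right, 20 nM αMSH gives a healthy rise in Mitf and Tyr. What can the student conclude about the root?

Bars like these arise in two ways. Either the extract does nothing, or it amplifies a message that nobody in the dish is sending. Remember that pigment cells normally get αMSH from keratinocytes, and we have left those out. That handsome control only tells us the cells respond when we supply the hormone.

So we give them a whisper of it. Run a dilution series and find the most αMSH you can add without moving transcripts, tyrosinase or melanin, perhaps 0.2 nM. We call that priming. Keep it low, since fully stimulated cells may have little room to rise.

Now repeat the three-day treatment, with vehicle and every extract concentration both primed and unprimed. Compute 2^(−ΔΔCt), calibrating primed samples to priming alone. Then ask whether the extract's effect depends on the hormone, which is the interaction in a two-way ANOVA on ΔCt. If it works only with priming, call it a potentiator.

How often does that happen? We don't know, because the evidence is slim. Our student has to run those wells to find out.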